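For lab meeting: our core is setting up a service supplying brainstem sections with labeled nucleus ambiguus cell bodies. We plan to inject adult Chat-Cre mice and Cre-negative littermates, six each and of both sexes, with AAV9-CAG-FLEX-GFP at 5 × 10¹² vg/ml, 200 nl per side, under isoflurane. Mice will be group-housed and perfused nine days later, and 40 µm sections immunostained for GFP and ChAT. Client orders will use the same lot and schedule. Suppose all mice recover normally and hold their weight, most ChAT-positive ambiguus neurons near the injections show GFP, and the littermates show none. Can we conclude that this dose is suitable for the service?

What I would actually see is GFP immunoreactivity in ChAT-positive cell bodies at day nine, so I need to know whether anything besides Cre-dependent expression could produce it. Autofluorescence, nonspecific antibody binding and bleed-through from the ChAT channel would all appear in the injected littermates, as would leak from recombined vector in this lot. The littermates are blank, which disposes of those. Neighboring cholinergic cells, such as facial motor neurons, could also be labeled, but they can be distinguished anatomically and don't detract from labeling in ambiguus.

Toxicity deserves more thought. The dose comes to 10⁹ genomes per side, an ordinary amount, but CAG is strong and sustained GFP overexpression can injure neurons. The littermates can't test that because they make no GFP. Also, a neuron that died or lost ChAT would drop out of my denominator, so a high labeled fraction doesn't prove that every cell survived. However, extensive bilateral damage to ambiguus should impair swallowing and show up as weight loss, and these mice recover and hold their weight. Subtler loss remains possible, but the sections demonstrably contain labeled, ChAT-positive ambiguus neurons, which is what clients are ordering.

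Expression will probably still be rising at nine days, so a dose tolerated now might do harm at four or six weeks, and distant terminals might not yet be filled. That would matter if I were supplying animals for physiology or tissue for projection mapping. Here, client mice are perfused on the same day as the pilot mice, so later injury has no opportunity to develop, and only cell bodies need to be labeled. Using the same lot removes differences in effective titer, and six mice per genotype across both sexes is a reasonable test of a consistent result.

The pilot reproduces the product under the conditions in which it will be made, and I see no remaining risk that warrants more work. Yes, the dose is suitable for this service, and I would go ahead as planned.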